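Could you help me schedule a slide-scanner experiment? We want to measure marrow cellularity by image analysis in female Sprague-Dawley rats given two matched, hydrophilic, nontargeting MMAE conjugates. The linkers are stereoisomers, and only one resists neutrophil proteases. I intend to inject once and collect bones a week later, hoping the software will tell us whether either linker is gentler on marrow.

Change the dosing before tuning the software. Such conjugates can look alike by reticulocyte count a week after one injection, although repeated treatment depletes marrow far more with the sensitive linker. Scanning bones after one dose cannot tell you what four would do.

Inject 10 mg/kg intravenously on days 1, 8, 15 and 22, and include vehicle controls. Count reticulocytes and neutrophils on days 23 and 29. Collect sternum and femur on day 29 for scanning and for myeloid and erythroid grading, and compare the linkers on those sections and counts.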